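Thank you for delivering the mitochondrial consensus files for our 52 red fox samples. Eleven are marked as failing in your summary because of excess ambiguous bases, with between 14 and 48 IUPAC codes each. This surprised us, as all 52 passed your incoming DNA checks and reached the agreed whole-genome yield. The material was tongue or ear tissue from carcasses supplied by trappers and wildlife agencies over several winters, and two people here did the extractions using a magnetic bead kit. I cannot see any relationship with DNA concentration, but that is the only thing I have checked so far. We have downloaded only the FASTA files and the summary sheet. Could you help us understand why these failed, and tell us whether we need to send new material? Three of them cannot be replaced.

Please don't send new material yet, as the existing reads may rescue all eleven. There are two main suspects. One is DNA from a second fox, picked up during carcass handling or extraction. Two foxes could easily differ at 14 to 48 mitochondrial positions, and a mixture would pass our DNA and yield checks. The other is our reference. Red foxes have deeply divergent maternal lineages, and aligning to one from another lineage can create false ambiguities, even at high depth.

The alternatives are nuclear copies of mitochondrial DNA showing through, particularly in ear, which has fewer mitochondria than tongue, or thin mitochondrial coverage from decayed tissue.

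We will first build a tree of all 52. If the failures fall in lineages distant from the reference, we will realign each fox to a reference from its own lineage and reassess which fail. Then we will examine the reads at any remaining ambiguous positions. A mixture gives similar minor allele fractions at sites that vary among your foxes, usually with excess nuclear heterozygosity. Nuclear copies give clustered sites that recur across samples, and are reduced by aligning to the nuclear and mitochondrial genomes together. Depth below about 20x calls for more sequencing.

Meanwhile, please send us the tissue, location, supplier, winter, extractor, batch and well position for all 52. Clustering by batch or neighbouring wells would implicate extraction, while clustering by supplier suggests collection or a regional lineage.

For mixtures, we can usually recover the main sequence if it makes up about 80% or more of the reads. Otherwise, re-extract from the tissue's interior with a fresh blade and a blank. Keep everything left from the three irreplaceable foxes frozen until this has worked on a replaceable one.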